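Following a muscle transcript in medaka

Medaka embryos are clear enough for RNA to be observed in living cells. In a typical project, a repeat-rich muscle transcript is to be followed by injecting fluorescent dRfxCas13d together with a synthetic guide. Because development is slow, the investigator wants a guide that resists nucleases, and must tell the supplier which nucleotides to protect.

Protect the spacer end and leave the direct repeat native. An RfxCas13d guide runs 5′-repeat-spacer-3′, so request 2′-O-methyl phosphorothioate on the last three nucleotides at the 3′ end. For PspCas13b, the order is reversed and the 5′ end is modified. Treating both ends alike overlooks the fact that the protein must recognize the repeat, where an attached dye can eliminate labeling. Whether protection alone harms the repeat is unsettled, and the rule comes from zebrafish, so compare the design with unmodified and non-targeting guides in medaka first.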